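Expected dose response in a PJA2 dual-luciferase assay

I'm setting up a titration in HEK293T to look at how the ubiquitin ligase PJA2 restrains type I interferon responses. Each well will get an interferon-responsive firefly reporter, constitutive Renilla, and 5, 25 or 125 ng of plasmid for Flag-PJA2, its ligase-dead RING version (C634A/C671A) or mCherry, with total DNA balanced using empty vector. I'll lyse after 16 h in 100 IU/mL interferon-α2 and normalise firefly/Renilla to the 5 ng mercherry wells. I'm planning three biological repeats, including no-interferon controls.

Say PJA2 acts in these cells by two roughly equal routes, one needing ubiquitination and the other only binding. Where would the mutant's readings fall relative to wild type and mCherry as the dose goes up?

The mutant should fall between mCherry and wild type. The mCherry readings should stay near 1, while wild type drops most with dose and the mutant drops roughly half as far, provided suppression isn't saturated. At 5 ng, all three may be close.

The mutant loses the ubiquitination route but keeps the binding route. Could altered abundance disturb that order? RING mutants can accumulate by escaping self-ubiquitination, which would narrow the gap, but closing it would take roughly twice the protein or more, with binding still unsaturated. An intermediate curve remains the expectation, and a Flag blot would tell you how literally to take the size of the gap.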